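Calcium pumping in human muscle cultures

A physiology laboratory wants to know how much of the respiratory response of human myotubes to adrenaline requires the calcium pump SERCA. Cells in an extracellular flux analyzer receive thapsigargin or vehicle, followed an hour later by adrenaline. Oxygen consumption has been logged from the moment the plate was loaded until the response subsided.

Take three rates from each trace: before thapsigargin or vehicle (B), just before adrenaline (D), and at the peak (P). Using group means, calculate:

Sensitive fraction = 1 − (P − B)drug / (P − B)vehicle.

It is tempting to measure from D, but thapsigargin can raise resting respiration without moving the peak. P − D then shrinks even though stimulated respiration is identical. Whether your myotubes show this rise must be checked from D − B. Infer dependence only if P − B falls and toxicity has been excluded.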